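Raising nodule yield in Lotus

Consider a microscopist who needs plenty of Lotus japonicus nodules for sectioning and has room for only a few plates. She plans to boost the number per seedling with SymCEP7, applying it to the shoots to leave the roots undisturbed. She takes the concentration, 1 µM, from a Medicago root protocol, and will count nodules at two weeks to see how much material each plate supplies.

She should use 10 nM, a hundredth of the planned concentration, and begin one day before inoculation. That shoot treatment is known to increase nodule number in Lotus.

A concentration chosen for one organ cannot be assumed to suit another. Medicago seedlings on plates make more nodules with 1 µM SymCEP7 on their roots, yet fewer with the same solution on their cotyledon petioles. At the petiole, stimulation occurs between 10 pM and 10 nM and is no longer detectable at 100 nM. It remains an open question whether high shoot doses also inhibit Lotus, but the possibility is reason enough to prefer a dose that works and consumes less peptide.

In practice, she dilutes the peptide in sterile water, passes it through a sterilizing filter and sets 10 µl at the base of the cotyledons, with the shoots held off the agar. She inoculates the roots the following day and replenishes the drop daily for five days. Fourteen days after inoculation, she should count nodules against a water-treated plate and harvest them for sectioning.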